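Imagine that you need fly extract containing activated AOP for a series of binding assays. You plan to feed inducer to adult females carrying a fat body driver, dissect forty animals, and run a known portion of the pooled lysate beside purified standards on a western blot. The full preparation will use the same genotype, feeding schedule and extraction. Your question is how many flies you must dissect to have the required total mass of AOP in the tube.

Now, this protein in this tissue ought to ring a bell. A driver can light up the entire fat body with GFP while activated AOP builds up strongly in only about one nucleus in four. When someone wants to turn a blot into a statement about an individual cell, they must therefore stain for AOP and count the cells that respond.

But look at what we are asking for today. We want the mass in the tube. A nanogram contributed by a few rich cells is the same nanogram when it comes from many poor ones, and the calibrated blot measures that sum directly. Dividing by a responding fraction would credit us with protein we do not have.

So keep your band within the linear range and read its mass from the standards. Divide by the portion of lysate loaded to get the pool's total, and then by forty to get the yield per fly. Divide the mass you need by that yield, add a margin for handling losses, and dissect that many flies.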